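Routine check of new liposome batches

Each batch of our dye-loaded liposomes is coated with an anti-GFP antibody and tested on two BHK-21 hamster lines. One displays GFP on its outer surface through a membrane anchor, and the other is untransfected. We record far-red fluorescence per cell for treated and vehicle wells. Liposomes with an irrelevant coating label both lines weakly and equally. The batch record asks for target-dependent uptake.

Most people would subtract the untransfected reading, and here that is correct.

1. Note the target. Antibodies against receptors such as human EGFR may recognize the hamster counterpart, which calls for blocking both lines with free antibody to establish background. Hamsters have no counterpart of GFP, so this is unnecessary.
2. Deduct each line's vehicle value, because autofluorescence can differ.
3. Record the corrected GFP-line value minus the corrected untransfected value. Nonspecific uptake matches between the lines, so the difference represents target-dependent uptake.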